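Dear student,

The CD69 assay is supposed to rank T cell receptors by sensitivity, using a marker that builds up after stimulation. Overnight, however, the marker approaches a ceiling and weak receptors draw level, hiding a gap visible at four hours. Two very different courses can share an ending.

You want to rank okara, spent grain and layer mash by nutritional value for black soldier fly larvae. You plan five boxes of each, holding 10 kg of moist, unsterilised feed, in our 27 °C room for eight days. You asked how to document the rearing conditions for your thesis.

Your conditions will also change at unequal rates, so a closing measurement would make them seem more alike than they were. Think of the feeds as receptors and temperature as the marker. One heats early, probably through microbes, while another warms as its larvae grow. You could then mark a feed down as unnourishing when it had merely overheated.

Such self-heating can put diets over 20 °C apart and leave them matched at harvest. Unlike CD69 nearing its plateau, temperature also falls, so one early reading won't do. Measure core temperature and pH in all fifteen boxes at least daily from setup, and plot them with daily larval weights. Before ranking the feeds on nutrition, check that their temperature curves stayed together.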